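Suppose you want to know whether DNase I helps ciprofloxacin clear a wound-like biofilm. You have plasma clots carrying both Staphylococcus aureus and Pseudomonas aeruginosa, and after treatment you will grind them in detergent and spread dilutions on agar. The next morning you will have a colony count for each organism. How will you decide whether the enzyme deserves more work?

Expect the staphylococcal count to go up. DNase I does that here, with or without the drug. Now, what makes a colony? One cell will, and so will twenty stuck together. Cut those twenties into fives, and you could kill three quarters of the cells without changing the count. Splitting probably explains the rise, although the staphylococci might truly do better as their competitor declines.

So you need four groups: nothing, enzyme, drug and both. Count per entire clot, adding the washed cells from fluids and rinses. Enzyme alone reveals the shift without explaining it, so don't subtract it.

Then ask what you are actually plating. Wash a homogenate that never saw enzyme and divide it. Give one half DNase I and the other buffer, allowing no time for growth. Inspect both under the microscope and plate them. If both are nearly clump-free and the counts agree, take your rise as probably real. If clumps remain, disperse harder. If smaller clumps come with more colonies, you have been undercounting. Try mild sonication of every group's washed samples, verify that it doesn't kill free cells, and compare once clump sizes match.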